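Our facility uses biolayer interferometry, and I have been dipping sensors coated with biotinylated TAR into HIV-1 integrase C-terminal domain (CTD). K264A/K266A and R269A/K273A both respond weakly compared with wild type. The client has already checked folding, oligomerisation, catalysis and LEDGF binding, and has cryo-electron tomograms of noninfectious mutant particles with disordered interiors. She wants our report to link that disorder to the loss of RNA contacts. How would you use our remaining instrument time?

Spend it measuring INI1/SMARCB1 binding beside TAR binding for every CTD. The Rpt1 domain of this host protein depends on the residues your client changed, and both double mutants weaken the two interactions about equally. Her controls cannot show this, and changing the instrument does not remove the overlap.

1. Prepare His-SUMO-INI1 183–304. Do not trim it to 183–265, which binds poorly.

2. Load one sensor set with that fragment and another with TAR. Titrate wild-type CTD on each, then compare mutants at subsaturating concentrations. Keep NaCl around 100 mM, as 500 mM suppresses RNA binding but leaves INI1 binding. These conditions come from Alpha assays, so verify them on your sensors.

3. With matched loading and read times, compute (mutant − background)/(wild type − background) for each partner, taking background from reference sensors. Run W235F, which should bind both, and W235E, which should bind neither well.

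4. Premix wild-type CTD with increasing free TAR for the INI1 sensors, and with increasing INI1 for the TAR sensors. Fit four-parameter curves. Look for comparable IC50 values and little competition by an unrelated stem-loop, but do not report IC50 values as affinities.

5. Ask the client for full-length integrase pull-downs, followed by INI1 immunoblots on equal amounts of her stored particles. INI1 loss has been confirmed in cells for R269A/K273A, but shown only with the isolated domain for K264A/K266A.

The paired comparison in step 3 decides your wording. Reserve "RNA-selective" for a mutant that loses TAR binding while its INI1 response stays close to wild type and W235F, given your replicate variation. Expect neither to meet that standard.

Her tomograms would then support a role for the shared surface without identifying which partner matters. Assigning the disorder to RNA needs independent evidence or a separating mutation, which the tested substitutions have not provided. An INI1 knockout would not decide it either, because particle production would be impaired.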